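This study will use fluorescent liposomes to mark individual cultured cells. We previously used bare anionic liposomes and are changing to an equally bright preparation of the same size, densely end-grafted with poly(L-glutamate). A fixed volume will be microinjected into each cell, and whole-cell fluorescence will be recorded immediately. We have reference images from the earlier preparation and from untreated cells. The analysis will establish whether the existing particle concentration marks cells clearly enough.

**Dose assumption.** We will retain the existing concentration. Attachment format matters when cells must capture liposomes from the medium. In that setting, dense poly(L-glutamate) grafts can reduce association roughly tenfold despite similar charge, while adsorption over a polycation can increase it by a similar factor. Those estimates are limited to one ovarian cancer line, and hyaluronan grafts can increase uptake in CD44-rich cells, so incubation experiments require a bare comparison for each coating.

Here the needle determines how many particles enter. Binding at the cell surface plays no part, and immediate imaging leaves little time for differences in retention. Equal numbers of equally bright particles should give similar total fluorescence, so no shielding correction or extra lipid is planned.

**Analysis.** We will outline each cell, integrate its fluorescence at the reference settings, and subtract the autofluorescence estimated from untreated cells. Visibly ruptured cells will be excluded and counted. For each injection session, we will report the median corrected intensity and the fraction of cells exceeding our usual detection threshold, alongside the reference values.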